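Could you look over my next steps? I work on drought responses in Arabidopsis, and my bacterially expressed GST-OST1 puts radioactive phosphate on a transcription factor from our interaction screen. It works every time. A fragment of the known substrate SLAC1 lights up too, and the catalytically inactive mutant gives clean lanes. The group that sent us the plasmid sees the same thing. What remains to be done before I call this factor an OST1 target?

Cut the GST off and see whether OST1 still labels your factor, with SLAC1 assayed alongside. A GST-kinase preparation can accept extra substrates while acting normally on a known one. Your inactive mutant cannot reveal this, because tag-enabled phosphorylation also needs a working active site. The other group uses the same fusion, and expression in bacteria excludes only eukaryotic contaminants.

Here is how I would proceed.

1. Divide a single preparation in two. Digest one portion and remove the protease and released GST. Handle the other identically without protease. Confirm on a stained gel that digestion is complete and OST1 is intact.
2. Make OST1 with a small tag such as His. If possible, also obtain a small-tagged version from another host.
3. Test each enzyme on the factor and on SLAC1, using equal molar concentrations, incubation times and exposures. Keep your inactive control.
4. Run enzyme dilutions to find where labelling is linear. There, subtract background and divide the factor's signal by SLAC1's. General loss of activity lowers both signals, whereas altered specificity shifts the ratio.
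5. If another kinase is known to modify the same site, titrate it in parallel to put OST1's efficiency in perspective. Test the factor in its native form too, including any stable partners.

If the ratios agree and the mutant stays blank, you can claim direct phosphorylation in vitro and give its relative efficiency. If cleavage removes only the factor's band, say that the activity depends on the tagged preparation. That would not tell you whether GST itself or something purifying with it is responsible, and a more sensitive assay might still find weak activity. If SLAC1 labelling goes too, suspect that handling damaged the enzyme.

Evidence for this effect is narrow, so your result may well hold. Calling the factor a target in plants will take separate experiments in plants.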